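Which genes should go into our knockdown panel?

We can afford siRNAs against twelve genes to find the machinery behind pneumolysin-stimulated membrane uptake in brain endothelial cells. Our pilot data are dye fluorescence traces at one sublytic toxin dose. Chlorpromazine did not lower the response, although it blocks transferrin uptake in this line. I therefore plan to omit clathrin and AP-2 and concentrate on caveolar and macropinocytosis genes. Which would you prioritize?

Best answer: Hold the order, because your pilot cannot yet exclude clathrin. You established "sublytic" without the inhibitor present. Chlorpromazine and pneumolysin can harm cells jointly at doses that are tolerated singly, and inhibition can disappear when they do. You could spend the whole budget on the wrong pathways.

The evidence is confined to cultured glia, and the suggested causes, probe leakage and repair-associated uptake, remain unproven. Here is how to find out whether it affects you.

First, make a toxin series reaching well below your pilot dose. Titrate in your endothelial cells, since hemolytic units transfer poorly between cell types. Include vehicle, inhibitor, toxin and toxin plus inhibitor at every level.

Second, and most importantly, score propidium iodide-positive cells as a fraction of all cells in all four groups, over the period when you measure uptake.

Third, find doses that still stimulate uptake while staining stays under about 5% and is no higher with the inhibitor. Where the drug sensitizes cells, use less toxin and compare equally damaged groups. If there is no such window, use another drug.

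Fourth, convert fluorescence to R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin. The denominator for the combination comes from inhibitor alone. Compare areas under the curves from the same experiment.

Fifth, verify that the inhibitor is active and try unrelated perturbations, such as potassium depletion and dynasore, each with its own damage counts.

Then choose your genes. If inhibition emerges in intact cells, keep clathrin heavy chain, AP-2 and dynamin, since their involvement is plausible though unproven. If several validated treatments against that route fail across doses without added injury, your proposed panel is reasonable. Either way, the toxin itself may enter by a different route from the dye.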